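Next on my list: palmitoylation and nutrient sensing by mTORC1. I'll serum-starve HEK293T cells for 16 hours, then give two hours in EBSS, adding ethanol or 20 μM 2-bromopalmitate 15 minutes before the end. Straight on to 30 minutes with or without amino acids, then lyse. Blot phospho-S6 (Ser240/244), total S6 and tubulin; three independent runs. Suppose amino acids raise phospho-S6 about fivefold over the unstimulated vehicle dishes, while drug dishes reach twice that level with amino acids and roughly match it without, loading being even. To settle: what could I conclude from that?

Let's put the four conditions on the board, taking unstimulated vehicle as 1 and as the reference for both drug values. Vehicle goes from 1 to 5 with amino acids, and drug goes from about 1 to 2. The induced increment therefore falls from 4 to 1, a reduction of roughly three quarters.

Could 2-bromopalmitate simply lower S6 phosphorylation whatever the stimulus? To turn 5 into 2 by general scaling, it would also have to turn the baseline into about 0.4, and we see no such fall. That comparison is weaker if the starved band is barely above background, so we should make sure it is measurable. Still, with an unchanged baseline, even loading and only 45 minutes of exposure, general suppression or cell loss is an unlikely explanation.

Next we ask what the drug hits. It inhibits palmitoyltransferases broadly, but it also affects lipid metabolism and other enzymes with reactive cysteines. The short treatment limits slow secondary damage, although it cannot exclude direct off-target effects. This limits how firmly we can name the mechanism, while leaving the measured inhibition intact. Ser240/244 is a good reporter of S6 kinase activity downstream of mTORC1, but it doesn't locate the affected step.

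So we can conclude that brief 2-bromopalmitate treatment substantially blunts amino acid-stimulated mTORC1 signalling, with a residual response and no detectable change in the starved baseline. That supports a role for ongoing palmitoylation, without yet identifying a protein or proving that the sensing step itself is the target. To go further, we would blot phospho-S6K1 Thr389 and phospho-4E-BP1, image mTOR recruitment to lysosomes, and test a candidate such as LAMTOR1 with an acylation assay and a non-palmitoylatable mutant.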